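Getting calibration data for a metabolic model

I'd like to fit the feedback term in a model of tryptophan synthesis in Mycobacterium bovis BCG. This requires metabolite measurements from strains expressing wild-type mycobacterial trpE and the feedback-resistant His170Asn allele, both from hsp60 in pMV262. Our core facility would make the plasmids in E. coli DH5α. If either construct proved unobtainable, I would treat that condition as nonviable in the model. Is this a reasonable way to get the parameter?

Best answer: That rule would give your model a false constraint. His170Asn under pMV262's constitutive hsp60 promoter consistently fails to clone in DH5α, while wild type succeeds. The variant is nevertheless viable in BCG, where electroporating the ligation directly gives correct clones.

Let the facility finish the wild-type plasmid, but request the variant as a desalted ligation made with phosphatase-treated vector. Electroporate competent BCG, starting at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Recover without antibiotic, then plate the entire suspension on 7H11 with 25 µg/mL kanamycin for three weeks at 37°C. Before collecting calibration data, verify by PCR across the vector-insert junctions, digestion and sequencing.

Comment: Can I count on that working first time? What if my plates are bare?

Reply: It works for this exact construct, but the yield per attempt hasn't been pinned down, so keep spare ligation. Electroporate intact pMV262 alongside it. If that also gives nothing, remake the cells and check the pulse. If it gives colonies, check your ligation and DNA recovery after desalting. Either way, keep His170Asn in the design and repeat in BCG.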